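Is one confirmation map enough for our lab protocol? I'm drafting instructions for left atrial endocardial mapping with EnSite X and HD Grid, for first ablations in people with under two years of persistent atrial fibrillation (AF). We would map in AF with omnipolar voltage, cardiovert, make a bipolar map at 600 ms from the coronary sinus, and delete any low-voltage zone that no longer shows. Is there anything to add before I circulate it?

Change the deletion step, or expect to erase about two reproducible zones per patient. Those sites have rate-dependent voltage, and pacing at 250 ms brings back about nine of every ten. I would use this wording:

"Before ablating, acquire bipolar maps at both 600 and 250 ms without changing the catheter, settings or coronary sinus pacing site. Accept only beats with 1:1 capture, aiming for about 7,500 points per map. Omit the pulmonary veins and mitral annulus. Pair points separated by less than 3 mm along the surface, and treat values below 0.5 mV as low.

"Mark an AF zone as fixed when it is low at 600 ms. Mark it as functional when it is low only on the faster map, and as unconfirmed when neither paced map shows it. If it is normal at 600 ms and fast pacing fails to capture or reinduces AF, enter it as probably functional but untested."

Agree on how much overlap makes a match before the first case. Then give functional zones their own line on the report form, described as rate-dependent rather than as fibrosis.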